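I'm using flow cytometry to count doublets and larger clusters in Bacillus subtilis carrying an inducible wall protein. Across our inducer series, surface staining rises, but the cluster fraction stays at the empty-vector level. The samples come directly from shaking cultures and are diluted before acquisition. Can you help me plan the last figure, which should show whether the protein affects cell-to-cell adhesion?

Your cytometer counts clusters that formed in suspension and survived the fluidics, so it can miss adhesion requiring compaction. Add a panel measuring release from pellets. At each inducer level, centrifuge equal amounts of expressing and control cells. Without removing liquid or disturbing the pellets, roll them at 33 rpm and track the upper liquid's OD600 for two hours. Plot area under the curve against inducer, using three independent repeats. Areas falling below the control's suggest cohesion despite flat cluster counts. Experience with this assay is limited, so first confirm that controls disperse gradually.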